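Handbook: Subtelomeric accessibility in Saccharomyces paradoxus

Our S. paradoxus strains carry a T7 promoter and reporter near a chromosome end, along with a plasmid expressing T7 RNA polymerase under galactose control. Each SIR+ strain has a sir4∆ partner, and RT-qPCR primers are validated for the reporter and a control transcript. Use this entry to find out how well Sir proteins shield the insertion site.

1. Keep galactose out of plates and starters. Silenced chromatin can block the polymerase strongly at first but leak with prolonged exposure, so galactose-grown cells may understate protection by tens of times.
2. Grow three starters per strain in selective 2% raffinose medium, because glucose delays induction. Dilute to OD600 0.15 and grow to 0.7.
3. Save an uninduced sample, then add galactose to 2%. Exposure now has a known start.
4. Freeze RNA and protein pellets at 0.5, 1, 2, 4 and 8 hours, diluting to hold density steady. This schedule is borrowed from S. cerevisiae HMR, so our species and site need their own pilot.
5. Reverse-transcribe total RNA with random primers, since T7 transcripts seem only partly polyadenylated.
6. Immunoblot the polymerase and run polymerase-free controls to catch unequal induction and background transcription.
7. Divide reporter/control in sir4∆ by reporter/control in SIR+. Report this ratio with its induction time, choosing a point when sir4∆ is strong and SIR+ is still near baseline. Try two hours first, because later samples increasingly reflect escape.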